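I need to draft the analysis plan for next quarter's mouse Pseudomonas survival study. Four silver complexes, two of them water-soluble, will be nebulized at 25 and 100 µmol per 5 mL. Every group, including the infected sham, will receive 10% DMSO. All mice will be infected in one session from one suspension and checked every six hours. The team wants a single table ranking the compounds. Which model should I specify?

Batch variation would normally come first, but there is only one inoculum and one session.

I notice instead that vehicle has just one level. A factor that never varies disappears from the model while remaining in the animals. Any interaction it has with treatment gets credited to the treatment, and no later adjustment can separate them.

So my dose coefficients would absorb whatever DMSO does. Sparse evidence indicates that at 10% it costs soluble silver complexes most or all of their high-dose protection, for reasons still unsettled. My table could put two good compounds last and show more drug doing less.

Universal DMSO won't cancel, so the analysis needs different groups. I'll request the soluble pair in sterile water at both doses, their DMSO versions as bridges only, and a concurrent infected sham for each vehicle. Then I can specify a survival model with a dose-by-vehicle term. For each bridged compound and dose, I'll also report the difference in benefit over matching sham, with its confidence interval. Unless those intervals exclude a meaningful interaction, the team will get a separate ranking for each vehicle.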